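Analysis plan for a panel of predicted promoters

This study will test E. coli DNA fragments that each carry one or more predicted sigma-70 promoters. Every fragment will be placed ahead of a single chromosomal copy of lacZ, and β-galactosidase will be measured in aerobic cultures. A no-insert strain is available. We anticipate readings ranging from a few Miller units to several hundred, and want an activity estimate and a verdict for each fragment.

The natural first analysis is to subtract the no-insert mean and call anything left over promoter activity. We will do that for fragments reading far above background. Near the no-insert value it can produce false negatives, because that value can be about twice the background of the fragment itself. A real promoter may merely fill the gap, and additional replication would not reveal it. Fragments in this low range will be handled as follows.

Constructs. We will locate all candidate −10 elements oriented toward lacZ and introduce an adenine-to-thymine substitution at −11. Fragment length and junctions will be held constant. Fragments with multiple candidates will get one mutant per element and another carrying every substitution.

Measurement. The intact fusion, its mutants and the no-insert strain will share a host and be assayed in parallel. Each will be represented by a minimum of three independent cultures.

Estimation. Activity will be calculated as mean(intact) − mean(fully inactivated), with standard error √(SE₁² + SE₂²), where SE₁ and SE₂ belong to those two means. Each fragment will be paired with its own full mutant, which serves as a working background because a substitution may not silence a promoter completely. We will not obtain totals by summing the effects of single mutants.

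Follow-up. Where mutation does not reduce expression, the verdict will be "no activity detected from the tested elements." We will then map transcription starts or repeat the assay without repression, as either a misidentified element or a repressed promoter could give that outcome. Where an assignment needs confirming, we will test whether the substitution abolishes the corresponding transcript in vitro.

Verdicts. A fragment near the no-insert value for which mutants cannot be assayed will be listed as unresolved and excluded from the count of negatives. Any fragment whose expression reproducibly declines on inactivation will be listed as active, whether or not it exceeds the no-insert strain.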